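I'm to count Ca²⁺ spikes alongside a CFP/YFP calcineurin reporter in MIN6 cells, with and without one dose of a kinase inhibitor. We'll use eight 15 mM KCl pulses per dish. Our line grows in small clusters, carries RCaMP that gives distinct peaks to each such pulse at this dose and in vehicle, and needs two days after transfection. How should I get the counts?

Counting under an inhibitor makes me think about the detection floor, since events that shrink beneath it get entered as zeros. H89 can do this to RCaMP recordings in MIN6 cells, probably because weakened spikes scarcely occupy the indicator. That case calls for YC-Nano50 alongside RCaMP in sister cells without the reporter.

For that error to arise, though, RCaMP has to lose sight of the spikes in at least one condition. Ours resolves every pulse in both, so a more sensitive indicator has no missing responses to recover.

I'll use RCaMP in the reporter cells, with no second set. I'll add the inhibitor before the first pulse, maintain it through the washes, normalize red intensity to baseline, and count the reversible, pulse-locked peaks.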